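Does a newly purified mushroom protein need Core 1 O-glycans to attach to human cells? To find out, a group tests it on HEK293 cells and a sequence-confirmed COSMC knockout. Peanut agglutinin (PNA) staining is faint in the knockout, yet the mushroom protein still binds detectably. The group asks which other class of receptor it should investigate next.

**1. Do these data require another receptor?**

They do not, because that inference assumes the cells have no Core 1. Even with COSMC fully disrupted, HEK293 cells can apparently sustain some C1GALT1 synthase activity through COSMC2, an inefficient chaperone previously written off as a pseudogene. The faint PNA signal may mark the very glycans that the mushroom protein is using.

**2. Which experiment should precede a receptor search?**

The group should knock out C1GALT1 in the parental line, verify the edit, and compare all three lines for binding of the protein. Parallel samples should receive neuraminidase, which exposes masked Core 1, followed by PNA and flow cytometry. If the COSMC knockout stains above the C1GALT1 knockout, it probably retains Core 1.

**3. How should the outcome guide the project?**

Binding that disappears without C1GALT1 points to Core 1 or structures built on it. Binding that persists justifies looking elsewhere, including at the newly exposed Tn. The role of COSMC2 is supported only by lectin staining, so the group should test a COSMC/COSMC2 double knockout before naming it as the cause.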